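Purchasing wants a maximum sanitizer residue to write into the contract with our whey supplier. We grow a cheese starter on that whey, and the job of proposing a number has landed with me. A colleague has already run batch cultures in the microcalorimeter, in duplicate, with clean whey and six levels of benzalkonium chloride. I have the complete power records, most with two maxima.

Above all, I must plot power P against cumulative heat H and get a maximal rate and an apparent affinity for each phase. A limit based on initial growth could admit whey that impairs the later phase, or that shifts both parameters while their effects cancel.

I'll use peaks and shoulders to draw boundaries, treating the pieces as successive, with no summing and no restarting of H. I'll discard changeovers and late stress tails, since I need heat to follow biomass.

My model is P = r0·H·(H0 − H)/(H0 − H + Hf), where r0 is the rate with ample nutrient, H0 the projected heat at depletion, and Hf the half-saturation value in joules. If the inoculum was substantial, its heat equivalent joins the leading H.

From each summit (Hm, Pm), I'll sweep s between 0.5 and 1:

H0 = Hm/s

r0 = (Pm/Hm)·s/(2s − 1)

Hf = Hm·(1 − s)²/[s(2s − 1)]

The lowest residual wins, after I retry adjacent summit positions. I want residual standard deviation under roughly 1.5% of peak power, and a first-phase opening slope agreeing with r0·H0/(H0 + Hf). I'll also nudge the window and peak height, expecting second phases to be shakier. If s approaches 0.5, I can't disentangle r0 from Hf, and I won't force anything peaking before half of H0.

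Then I'll map x = Hf,control/(Hf,control + Hf,dose) horizontally and y = x·r0,dose/r0,control vertically, connecting rising doses for each phase. Clean whey sits at (0.5, 0.5). Heading straight down shows lost maximal rate, heading for the origin shows lost affinity, drifting level shows compensation, and climbing shows stimulation.

My proposed limit will sit below the first dose that displaces any phase beyond duplicate scatter. I'll attach all coordinates and tie any IC50 to its phase and quantity, claiming no mechanism. The approach rests on sparse metal data, so we should verify the limit in a pilot batch before signing.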